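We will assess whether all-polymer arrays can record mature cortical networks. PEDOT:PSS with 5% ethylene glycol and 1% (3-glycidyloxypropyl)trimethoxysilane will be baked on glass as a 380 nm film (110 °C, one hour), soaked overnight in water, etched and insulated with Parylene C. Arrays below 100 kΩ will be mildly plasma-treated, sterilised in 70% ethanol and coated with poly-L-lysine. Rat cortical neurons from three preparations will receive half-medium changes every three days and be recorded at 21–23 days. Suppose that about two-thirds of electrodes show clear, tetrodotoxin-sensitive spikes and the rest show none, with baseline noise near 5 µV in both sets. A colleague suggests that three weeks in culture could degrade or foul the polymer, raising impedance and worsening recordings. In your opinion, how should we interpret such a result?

Your colleague's mechanism is possible, so it helps to put numbers on it. Treating 100 kΩ as purely resistive over a 3 kHz band gives roughly 2 µV of thermal noise, compatible with 5 µV overall once the amplifier and background activity are included. A rise to 1 MΩ would give roughly 7 µV from the electrode alone. Losing spikes through attenuation would generally require many megohms, so badly degraded electrodes should be noticeably noisier. Your silent ones are not. A modest rise could go unnoticed, but would hardly erase spikes of tens of microvolts. Silane-crosslinked PEDOT:PSS also normally lasts weeks in medium, and adsorbed protein does little to block small ions entering the film.

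Distance is a much stronger influence. Extracellular spikes fade over tens of micrometres, and your detection threshold will be around 25 µV, so an electrode without an active neuron close by will see nothing. A silent third is ordinary for dissociated cultures.

I would conclude that the arrays successfully record mature cortical activity at three weeks, with tetrodotoxin confirming its neuronal origin. The silent sites most likely reflect cell placement and activity, and give no sign of meaningful polymer failure. Measuring impedance afterwards would quantify any smaller drift.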